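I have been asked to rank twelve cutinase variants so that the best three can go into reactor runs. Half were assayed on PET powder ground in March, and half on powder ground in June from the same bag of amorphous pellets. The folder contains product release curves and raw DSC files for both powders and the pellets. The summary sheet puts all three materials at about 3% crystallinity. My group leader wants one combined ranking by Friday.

I should compare each powder's mobile and rigid amorphous fractions with those of the pellets before pooling anything. Grinding can turn readily digested mobile material into resistant rigid material while crystallinity stays put, so six variants could look poor merely because of their substrate.

I need first heatings with calibrated heat capacity, since melting erases the grinding history. Only mobile material contributes to the glass transition step. I will extend the baselines on either side to its midpoint, avoiding relaxation and cold-crystallization peaks, and divide the gap in W/g by the heating rate in K/s to get ΔCp.

The mobile fraction is ΔCp/(0.405 J/(g·K)). Crystallinity is the melting enthalpy minus the magnitude of the cold-crystallization enthalpy, all divided by 140 J/g. Subtracting both fractions from one leaves the rigid fraction.

I will provisionally allow three percentage points for crystallinity and five for each amorphous fraction, checking these unvalidated limits against replicate scatter. If either powder fails, I will rank within batches and have the leaders assayed again on one passing powder.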